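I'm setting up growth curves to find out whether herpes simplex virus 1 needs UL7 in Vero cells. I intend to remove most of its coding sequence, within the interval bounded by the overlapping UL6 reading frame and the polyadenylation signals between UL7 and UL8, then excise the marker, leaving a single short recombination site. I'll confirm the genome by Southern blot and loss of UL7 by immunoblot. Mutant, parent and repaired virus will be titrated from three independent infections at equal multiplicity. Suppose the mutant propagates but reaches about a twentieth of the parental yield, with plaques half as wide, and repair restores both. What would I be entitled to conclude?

Consider what the mutant genome meets on entering a Vero cell. Within hours it needs UL8 for DNA replication, and later it needs the UL6 portal to package that DNA. Both are essential, so damaging either neighbour could imitate a UL7 defect, and repair would correct that too. However, your deletion spares the UL6 reading frame and the polyadenylation signals, and excising the marker removes the likeliest source of transcriptional interference. The remaining scar and shortened transcript would have to depress a neighbour substantially to cost twentyfold in yield. That is unlikely with this design, although supplying UL7 in trans would test it directly.

The genome might also carry an accidental mutation from construction. Your repaired virus answers that, provided it was derived from the mutant, because it would retain any distant change and yet it grows normally.

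Finally, could the virus still be getting UL7 from somewhere? Your cells supply none, and the blots check for the intact gene and its protein. Even if an incoming particle carried some from a complementing cell, its progeny would not. To form a plaque, those progeny must assemble, reach neighbouring cells and repeat the cycle, so continued propagation really is growth without UL7.

You would be entitled to conclude that UL7 is not essential for HSV-1 replication in Vero cells, but is needed for efficient growth, with its deletion reducing yield about twentyfold and halving plaque diameter (about a quarter of the area) under your conditions. State the multiplicity and harvest time, since differences compound over multiple cycles. The result does not identify the affected step or establish a separate role in cell-to-cell spread, because lower yield alone can shrink plaques, and it does not tell you what the virus needs in other cells or in animals.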